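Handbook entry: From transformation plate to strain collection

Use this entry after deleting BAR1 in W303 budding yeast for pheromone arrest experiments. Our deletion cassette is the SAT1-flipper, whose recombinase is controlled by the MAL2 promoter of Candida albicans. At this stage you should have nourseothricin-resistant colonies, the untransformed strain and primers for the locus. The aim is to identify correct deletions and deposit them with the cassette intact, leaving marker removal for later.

Keep these clones on selective agar for as long as they need the cassette. They multiply poorly in broth containing nourseothricin, so a standard overnight can leave you short of cells or persuade you to reject a true deletion.

1. Streak each candidate beside the parent on YPD plates containing 10 or 75 µg/mL nourseothricin. Either supports propagation, so use one at which only the transformants grow well. The usual natMX dose of 100 µg/mL may not be suitable.
2. Leave the plates at 28–30 °C for two to three days to obtain isolated colonies.
3. Make a patch about 2 cm square from one colony per clone on a new selective plate, and incubate for one to two days. This replaces the overnight culture. The size and timing are working suggestions, so make extra patches if the yield is low.
4. Collect cells into water for DNA extraction and into 15% glycerol for the −80 °C collection. Harvesting directly avoids unselected growth, during which leaky FLP expression can remove the marker even on glucose. If a liquid step is essential, keep it brief, use plain YPD and regard the culture as possibly mixed.
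5. Test both junctions by PCR to establish correct integration. Also amplify across the locus, because the shorter excision band reveals mixtures that junction reactions miss.
6. Spread equal volumes of a dilute suspension on selective and plain YPD. The selective count divided by the plain count estimates the fraction still marked.
7. Recover frozen stocks on nourseothricin agar so that selection resumes immediately.
8. When the marker is no longer wanted, induce FLP overnight at 28 °C in YP-maltose without drug, then grow on YP-maltose plates for three days. Find sensitive colonies by streaking on YPD with and without 10 µg/mL nourseothricin, and verify excision by PCR.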